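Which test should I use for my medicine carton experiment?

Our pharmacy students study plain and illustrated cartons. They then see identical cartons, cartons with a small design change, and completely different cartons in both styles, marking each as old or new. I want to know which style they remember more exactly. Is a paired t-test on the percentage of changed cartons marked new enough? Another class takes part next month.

You could end up declaring the more forgettable style the winner. Students mark a changed carton new when they spot the alteration, but also when they fail to recall the original.

Give next month's class three clearly defined choices: old, similar and new. For each student and style, subtract the "similar" rate for completely different cartons from the "similar" rate for changed ones. Run your paired test on that. Rankings from "similar" and "new" answers can be opposite for scenes. I don't know whether that holds for packaging, so tabulate both separately.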